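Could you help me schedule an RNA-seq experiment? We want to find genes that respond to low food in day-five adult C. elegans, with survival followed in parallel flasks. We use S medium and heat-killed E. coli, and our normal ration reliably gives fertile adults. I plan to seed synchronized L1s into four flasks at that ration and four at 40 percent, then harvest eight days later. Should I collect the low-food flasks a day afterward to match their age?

Settle whether those flasks will contain adults before choosing a harvest date. Heat-killed E. coli can support normal growth with almost nothing to spare, probably because heating destroys nutrients that larvae need. Even a twofold cut can cause dauer arrest, and an extra day will not fix that. Your gene list would then mostly describe how arrested larvae differ from adults.

Since you are asking about the adult response, I would proceed as follows.

1. Prepare food with one heating temperature, heating time and storage routine, and use the same worm density throughout.
2. Grow the larvae for all eight flasks on your normal ration. This is the change that matters most.
3. When each replicate culture reaches young adulthood, wash it and divide it between 100 and 40 percent food.
4. Verify adulthood in every flask, and count both harvest age and survival from that point.
5. Inspect a sample again before extracting RNA, and recheck development whenever you make new food.

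If you also want the effect of lifelong restriction, spend a week on calibration first. Put L1s on 200, 100, 75, 50, 40 and 25 percent of the actual batch, with matching live cultures to reveal what heating contributes. Record the adult fraction daily. Look for thin, dark larvae that do not pump, and test a sample in 1 percent SDS, which dauers survive. Choose a ration at which nearly all mature, and take harvest dates from the timing you observe. If 40 percent fails, use a milder cut or a richer baseline. Do not sequence the few adults from an arrested flask, because they are a selected minority.

The twofold figure rests on little evidence, and your ration may have more room. Only the pilot can tell you that.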